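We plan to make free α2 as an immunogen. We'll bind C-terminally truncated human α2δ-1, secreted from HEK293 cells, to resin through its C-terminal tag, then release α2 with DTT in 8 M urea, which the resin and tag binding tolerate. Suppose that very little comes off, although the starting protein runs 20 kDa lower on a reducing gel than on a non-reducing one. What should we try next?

Most people would blame buried disulphides, but reduction in 8 M urea makes that an unlikely first suspect.

Look instead at your evidence that there are two pieces to separate. It would amount to a band changing position, and a polypeptide can migrate differently while keeping every residue. When a physical separation contradicts such an inference, the inference needs testing.

This secreted construct is known to be mostly uncleaved and yet to run about 20 kDa lower once reduced. Why it does so is unknown. Your α2 would probably be held on the resin by a peptide bond to δ, and harsher reduction would only waste protein.

So set the shift aside, as neither its direction nor its size shows cleavage, and examine the input. Blot it for the C-terminal tag with and without DTT. A strongly tagged band at 180 kDa, with little free δ near 25 kDa, means that most chains are continuous. Confirm by measuring intact mass before and after reduction, looking for a loss of about 11 kDa plus glycans. If the main species keeps both tag and mass, stop adjusting the elution, and seek α2 from processed material such as the native membrane protein.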